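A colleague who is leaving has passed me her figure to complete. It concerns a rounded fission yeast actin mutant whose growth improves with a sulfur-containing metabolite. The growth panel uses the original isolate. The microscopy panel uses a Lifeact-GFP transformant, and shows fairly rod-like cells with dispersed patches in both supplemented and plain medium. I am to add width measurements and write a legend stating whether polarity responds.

Those untreated cells are fairly rod-like, yet the original isolate is rounded. Lifeact can partly restore shape through its effects on actin, even while patches stay dispersed. It may have used up the improvement I'm meant to measure.

So I'll grow isolate, transformant and matching wild types side by side, with and without metabolite, checking growth and measuring septal width with calcofluor. Each biological replicate gives an untreated-minus-treated difference for each strain. Subtracting the transformant's difference from the isolate's estimates masking, and I'll put a confidence interval on it. Should the tag alter starting shape or response, the panel gets remade with untagged cells and phalloidin.

Even the isolate might show nothing if it degrades the metabolite quickly. I'll remove a degrading enzyme, titrate growth in twofold steps, and image treated and untreated double mutants. Stronger rescue would favour the intact compound, whereas a higher required dose would favour nutrition.

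Only one mutant supports this worry so far. The legend can say "no detectable change" if clearly defective untagged cells bear it out.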